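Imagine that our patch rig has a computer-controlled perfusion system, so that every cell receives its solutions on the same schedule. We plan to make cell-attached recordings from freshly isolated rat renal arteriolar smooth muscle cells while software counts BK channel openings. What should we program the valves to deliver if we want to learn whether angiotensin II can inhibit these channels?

Switch straight from saline to angiotensin II and you will see no change in BK activity, although cell calcium rises. Hold calcium high first, and the same dose removes about 90% of the activity.

So program three periods, all with 1.8 mM calcium: saline, 1 µM ionomycin, and ionomycin plus 100 nM angiotensin II. Give control cells vehicle at the last switch to track fading. Divide activity in the third period by that in the second, and subtract from one. Because this doesn't establish inhibition at physiological calcium, call your answer inhibition at high calcium.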